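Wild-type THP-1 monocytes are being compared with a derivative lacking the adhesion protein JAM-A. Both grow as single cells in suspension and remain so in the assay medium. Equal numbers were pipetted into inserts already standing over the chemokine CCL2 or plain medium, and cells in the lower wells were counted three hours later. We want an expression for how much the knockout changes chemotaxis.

The standard calculation divides mutant by control counts after immediate loading, and its weakness is that controls may start without junctions they would normally have.

To see this, load N cells, of which a fraction f are held in junctions. Let held cells cross with probability q and free cells with a larger probability p. The expected control count is N[fq + (1 − f)p]. A knockout that only abolishes junctions gives Np. Trypsinising or thinly seeding a layer-forming line drives f towards zero, so both counts approach Np. Such lines need dense seeding and starvation on the insert before meeting attractant.

These monocytes, however, live as separate suspended cells. Their f is already essentially zero, and loading destroyed no junctions. Each count is simply N times that genotype's own crossing probability, which is the quantity of interest.

Immediate loading was therefore appropriate. Subtract each genotype's plain-medium count from its CCL2 count, then calculate R = net knockout count / net wild-type count. N cancels. Compute R within each experiment and summarise across independent repeats.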